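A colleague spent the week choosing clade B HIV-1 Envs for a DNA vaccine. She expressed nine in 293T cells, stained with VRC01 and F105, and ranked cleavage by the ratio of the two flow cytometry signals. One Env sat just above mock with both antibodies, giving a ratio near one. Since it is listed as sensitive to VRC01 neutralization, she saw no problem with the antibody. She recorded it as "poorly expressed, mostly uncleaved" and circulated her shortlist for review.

That rejection is premature. An abundant, efficiently cleaved Env can barely stain with VRC01 despite being neutralized by it. Shielding of the CD4 binding site can leave both signals near background, making their ratio meaningless.

She should measure expression outside that site, with 2G12 and PGT121. After subtracting mock from every signal, she should divide cleavage-dependent PGT151 and non-neutralizing F105 separately by a marker that binds, treating cleaved and uncleaved controls identically. Strong PGT151 with weak F105 returns this Env to the shortlist, pending a blot of surface Env.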